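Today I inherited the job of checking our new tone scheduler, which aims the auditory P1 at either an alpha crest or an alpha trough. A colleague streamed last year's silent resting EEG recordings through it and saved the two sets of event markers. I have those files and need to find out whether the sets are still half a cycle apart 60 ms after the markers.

I'd normally use a zero-phase band-pass and Hilbert transform, whose weakness is that later evoked activity can seep backward. With real tones, conditions that start opposite can then seem almost aligned at P1 despite good targeting. These markers, though, were laid over silent recordings after the fact, so nothing was evoked and the usual method is sound. I'll filter forward and backward around each person's alpha peak, take Hilbert angles at 60 ms, and compare the two circular means. I expect about 180° between them and can take the answer at face value.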